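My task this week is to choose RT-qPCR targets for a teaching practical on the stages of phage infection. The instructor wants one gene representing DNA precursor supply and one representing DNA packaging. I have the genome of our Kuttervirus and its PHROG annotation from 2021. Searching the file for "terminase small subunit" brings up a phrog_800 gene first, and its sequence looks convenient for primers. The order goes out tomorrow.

My packaging marker will only be as good as its name. A tight family match does not validate that name, and phrog_800 is probably misnamed. In Kuttervirus it lies far from the usual terminase pair, among nucleotide metabolism genes, and its protein matches deoxynucleoside kinase structures. Students could end up plotting precursor supply and calling it packaging.

Before ordering, I will search the whole file for a second small subunit beside the large one. I will build HHblits profiles against UniRef30, confirm the family assignments, and search pdb70 with all of them, named or not. I want broad coverage, probability above 80% and an E-value below 1e-3. Then I will read each candidate's neighbors and compare the arrangement in relatives.

If fold and context both indicate a kinase, I will relabel the gene as a putative deoxynucleoside kinase and log the old name, release and evidence. Its activity and timing would still be inferred, so I would use thymidylate synthase for precursor supply. The packaging primers should target the adjacent terminase pair.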